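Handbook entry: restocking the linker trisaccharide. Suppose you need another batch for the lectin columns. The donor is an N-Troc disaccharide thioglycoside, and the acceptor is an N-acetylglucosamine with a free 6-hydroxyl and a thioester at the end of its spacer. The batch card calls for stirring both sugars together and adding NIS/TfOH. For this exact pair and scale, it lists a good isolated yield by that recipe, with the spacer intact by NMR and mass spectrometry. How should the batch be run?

Run it as the card says. Adding promoter to a mixture of a thioglycoside and a thioester-bearing N-acetylglucosamine acceptor can give little product, and in those cases the donor is activated first with p-toluenesulfenyl chloride and silver triflate before the acceptor goes in. Here, however, the card shows that these same partners couple well when premixed with this promoter, and that the spacer comes through whole. That decides the order of addition.

1. Weigh the donor and acceptor in the amounts on the card, coevaporate them with toluene, and dry them under vacuum. Residual water competes with the acceptor and wastes donor.
2. Dissolve both in dry dichloromethane under argon at the listed concentration. Keeping the same concentration helps the batch behave as the card describes.
3. Add freshly activated 4 Å sieves and stir for about 30 minutes at room temperature, which gives them time to take up the remaining moisture.
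4. Cool to the listed temperature before adding any promoter, since temperature affects both the rate and the side reactions.
5. Add the specified NIS, followed by TfOH dropwise. Together they activate the thioglycoside, and slow addition avoids a local excess of acid.
6. Follow the reaction by TLC as usual, and quench with a little triethylamine when the acceptor is gone. The base neutralizes the acid and protects acid-sensitive groups during workup.
7. Filter through Celite to remove the sieves. Wash with aqueous sodium thiosulfate to remove iodine, then with bicarbonate and brine.
8. Dry the organic layer, concentrate it, and purify on silica to separate the trisaccharide from donor byproducts.
9. Record the yield and routine spectra on the card, and put the batch into stock for the columns.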